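A hasty reader would say that a mutant Alix fragment binds normally, since it still pulls its partner Gag out of a cell extract. But the two proteins touch at two sites, and one can hold them together when the other is broken.

Likewise, bleaching around Arabidopsis veins is used to report a silencing RNA's passage between cells. Mutants with poor passage still bleach, probably because the RNA also travels in sap. Both tests record an outcome that can arise in two ways.

**Exercise.**

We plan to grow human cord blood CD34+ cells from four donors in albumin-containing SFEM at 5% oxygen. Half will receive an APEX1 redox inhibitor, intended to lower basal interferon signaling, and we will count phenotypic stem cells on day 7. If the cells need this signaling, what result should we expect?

**Solution.** A final count cannot show what sustained the cells, so a substitute could conceal the loss. Basal signaling corresponds to the broken contact, and cytokines released in culture to the surviving contact or the sap. Counts might therefore barely change, wrongly suggesting that the pathway is dispensable.

In mouse cultures, albumin-containing medium promotes differentiation and inflammatory cytokine release, and hides this dependence even at higher doses. Compensation is the probable reason, although albumin may also bind the drug. For human cells, masking is a suspicion to check. Split each donor's cells between vehicle and inhibitor in both SFEM and a polyvinyl alcohol (PVA) medium that supports human cells. Confirm that cytokines are lower in PVA, titrate there, and compare inhibitor-to-vehicle ratios of absolute counts. Masking should appear as a lower ratio in PVA.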